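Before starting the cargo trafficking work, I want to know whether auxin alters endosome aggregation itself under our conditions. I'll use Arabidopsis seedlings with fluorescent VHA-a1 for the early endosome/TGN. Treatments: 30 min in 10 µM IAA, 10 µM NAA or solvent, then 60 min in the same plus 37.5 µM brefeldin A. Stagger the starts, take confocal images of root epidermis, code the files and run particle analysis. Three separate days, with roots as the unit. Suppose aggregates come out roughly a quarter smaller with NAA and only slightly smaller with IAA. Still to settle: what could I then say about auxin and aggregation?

The weaker IAA effect could reflect loss of the compound, since IAA degrades in light, particularly in iron-containing medium. However, most of a 10 µM dose would have to disappear within 90 minutes. With fresh solutions under ordinary lighting, that is unlikely, and the remainder should far exceed what auxin signalling requires.

The additions could also act through solvent or acidity. DMSO and ethanol affect membranes, but matched final concentrations account for that, and 10 µM of a weak acid will barely shift buffered medium. Brefeldin A exposure and mounting are shared, with staggered starts equalizing the timing.

Finally, NAA enters cells largely by diffusion and is transported and metabolized differently from IAA. Equal external doses therefore need not give equal internal doses or actions, which limits the mechanistic interpretation without undermining the measurement.

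The supported conclusion would be that 10 µM NAA reduces the size of brefeldin-induced VHA-a1 aggregates by about a quarter, while natural auxin has at most a slight effect under these conditions. The NAA result should not be generalized to auxin as a whole. In the cargo experiments, smaller brefeldin bodies with NAA cannot alone demonstrate reduced endocytosis, so VHA-a1 aggregation should be measured alongside the cargo.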